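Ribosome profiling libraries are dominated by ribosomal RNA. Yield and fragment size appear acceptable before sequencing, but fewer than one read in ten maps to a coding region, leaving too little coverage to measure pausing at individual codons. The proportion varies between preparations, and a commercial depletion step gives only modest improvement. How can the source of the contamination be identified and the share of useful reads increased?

The likeliest source is a few nuclease-generated rRNA fragments that copurify with footprints and escape kits designed for intact rRNA. Align your existing reads to the full rRNA precursor, 5S and organellar rRNAs, then rank the sequences for each preparation.

If a few dominate, make biotinylated antisense oligos against the top 10 to 20 and remove them with streptavidin beads after linker ligation. Avoid RNase H depletion, which can blur codon positions.

If fragments are diverse or vary between preparations, titrate nuclease against a fixed RNA input, purify monosomes on a gradient, and cut tightly around 26 to 34 nucleotides for standard eukaryotic footprints. If ribosomes still disintegrate, try another nuclease, such as P1.

Check coding fraction and three-base periodicity with shallow sequencing first. Existing libraries may be rescued by Cas9 depletion.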